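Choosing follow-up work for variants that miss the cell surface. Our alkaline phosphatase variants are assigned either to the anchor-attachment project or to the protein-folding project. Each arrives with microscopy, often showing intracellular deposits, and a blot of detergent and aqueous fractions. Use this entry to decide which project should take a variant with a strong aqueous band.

1. Postpone assignment, because aggregation can mimic a missing GPI anchor.
2. Give fresh Triton X-114 lysate 45 minutes in 3 M guanidine before partitioning, so anchored material can enter detergent.
3. Dilute sixfold, separate warm, discard the aqueous phase, and dilute the remainder twelvefold. The first dilution alone can leave the phospholipase PIPLC inhibited.
4. Repartition after incubation with and without PIPLC. Enzyme-dependent departure from detergent favors the folding project, although this qualitative test cannot exclude partial attachment failure.
5. Confirm that a known anchored protein responds, since these conditions are provisional.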